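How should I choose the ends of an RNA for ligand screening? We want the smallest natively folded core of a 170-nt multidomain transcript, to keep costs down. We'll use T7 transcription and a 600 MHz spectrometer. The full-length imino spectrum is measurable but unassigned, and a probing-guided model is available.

Best answer: You're choosing how much of a molecule to keep, and keeping more isn't always safer, since surplus parts can hinder the useful one. A nearly complete ubiquitin ligase fused to a tagging enzyme can barely label its partners while short pieces succeed, possibly through better access.

Here, half-removed helices may mispair, making your core seem larger than it is.

An RNA can misfold at one length and recover at a shorter one, and a single end nucleotide can decide it without your model showing why. Remove 10, 20, 30 and 40 nt from both ends, comparing imino spectra with the parent's under identical conditions. Then mix primers for asymmetric fragments, including ones shorter than any failures. Between neighbours that differ, move one end in single-nucleotide steps. Screen with the shortest that keeps every core peak and adds none, after checking its NOESY against full length.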